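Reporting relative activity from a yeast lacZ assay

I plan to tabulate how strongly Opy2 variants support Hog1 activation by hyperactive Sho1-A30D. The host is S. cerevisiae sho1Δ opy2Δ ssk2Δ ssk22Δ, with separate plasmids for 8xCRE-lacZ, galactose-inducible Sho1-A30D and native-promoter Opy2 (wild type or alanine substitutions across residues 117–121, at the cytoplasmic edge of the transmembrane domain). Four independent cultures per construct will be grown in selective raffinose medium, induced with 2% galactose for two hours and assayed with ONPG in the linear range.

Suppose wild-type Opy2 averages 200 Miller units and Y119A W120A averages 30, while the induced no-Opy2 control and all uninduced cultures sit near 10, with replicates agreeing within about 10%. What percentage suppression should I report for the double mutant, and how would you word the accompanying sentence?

The induced no-Opy2 control and the uninduced cultures agree on a background of about 10 Miller units. Subtracting it leaves 190 units for wild type and 20 for Y119A W120A. Relative activity is therefore 20/190, or 10.5%, and suppression is 89.5%. The uncorrected figure, 85%, understates the effect because it credits the mutant with signal that needs no Opy2.

One concern is whether the measurement compresses either end of this range. ONPG hydrolysis is measured in the linear range, and the mutant's 20-unit excess is well above its scatter of roughly 3 units. Even if cellular saturation concealed a wild-type response twice as large, suppression would rise only to about 95%. The stated scatter shifts the estimate by roughly two percentage points, so neither alters the reading.

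Another is that removing two aromatic residues at the membrane boundary could impair Opy2 abundance, localization or general function. The mutant gives three times the no-Opy2 signal, which argues against complete inactivation. A substantial partial defect remains possible, but it would explain the reduction without changing its size, and the table asks only how well each variant supports Sho1-A30D signaling. Claiming a specifically disrupted Sho1 contact would need further evidence, such as normal expression and retained signaling under another Opy2-dependent stimulus.

The value to report is about 89% suppression, or about 11% of wild-type activity. A suitable sentence is: "The Opy2 Y119A W120A substitution reduced Sho1-A30D-induced expression of the Hog1 reporter 8xCRE-lacZ by approximately 89% relative to wild-type Opy2, after subtraction of the induced no-Opy2 background (mutant, 30; wild type, 200; background, 10 Miller units; means of four independent cultures)."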